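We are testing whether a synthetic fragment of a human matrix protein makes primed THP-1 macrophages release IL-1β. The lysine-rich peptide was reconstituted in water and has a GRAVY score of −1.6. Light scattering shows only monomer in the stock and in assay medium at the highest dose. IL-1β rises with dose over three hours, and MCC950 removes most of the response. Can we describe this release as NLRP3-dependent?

Start from what reaches the cell. The peptide added equals the dissolved peptide plus the particulate peptide.

When a hydrophobic peptide is put into water, the second term can be large. Two consequences follow. The dissolved dose falls below the nominal dose, so activity is understated. Macrophages also engulf the particles, which can activate NLRP3 themselves. Inhibition by MCC950 might then reflect the preparation, and the remedy would be to dissolve fresh powder in neat DMSO and check for particles. Laboratories differ on this effect, so it needs checking for each peptide.

Here that check is already in hand. Light scattering is very sensitive to aggregates, and it finds only monomer, even in assay medium. The strongly negative GRAVY score agrees. The particulate term is therefore negligible, and neither consequence follows.

Keep the water stock and analyse as usual. Plot vehicle-subtracted IL-1β against concentration, with and without MCC950. With the routine controls of nigericin, LDH release and an immunoblot for mature 17-kDa IL-1β, report the response as NLRP3-dependent on pharmacological evidence.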